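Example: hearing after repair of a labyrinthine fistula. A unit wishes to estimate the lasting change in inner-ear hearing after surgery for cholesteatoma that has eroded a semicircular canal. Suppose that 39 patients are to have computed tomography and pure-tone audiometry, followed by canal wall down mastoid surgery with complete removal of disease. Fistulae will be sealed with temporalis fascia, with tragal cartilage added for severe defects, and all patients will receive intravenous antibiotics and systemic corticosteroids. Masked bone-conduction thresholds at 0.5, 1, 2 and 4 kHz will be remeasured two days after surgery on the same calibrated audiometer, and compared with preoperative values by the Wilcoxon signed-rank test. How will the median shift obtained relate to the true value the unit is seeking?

I want to know what will be in and around this ear when it is retested. Two days after canal wall down surgery, the cavity will normally hold packing, blood and fluid, with swollen tissue around fresh fascia and perhaps cartilage. I might assume that bone conduction bypasses all this, but it depends partly on ossicular inertia, the ear canal and the mobility of the cochlear windows. Loading those structures can shift thresholds by roughly 5 to 15 dB without any cochlear damage. Occlusion can improve the low frequencies while middle-ear loading worsens the higher ones, so I cannot count on cancellation. Dressings and a tender, swollen mastoid also alter vibrator contact, which calibration and masking do not correct.

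Then I consider what the handling does to the inner ear. Drilling, suction, irrigation and lifting matrix off the fistula can cause temporary threshold shifts and labyrinthine irritation that settle over days to weeks. Corticosteroids may soften this response, but will not reliably abolish it. Since the lasting median change after a successful repair may be only a few decibels, these temporary effects could easily equal or exceed it.

I also wonder about later deterioration from infection or fibrosis, which an early test would miss. That could matter greatly in a few ears, but is unlikely to move the median of 39 as much as disturbances affecting nearly all of them.

I therefore expect the day-two median to overstate the lasting loss, possibly showing a significant deterioration on the Wilcoxon test where little or none will persist. I would keep that audiogram as an early safety check and measure the main outcome at about three to six months, with the cavity healed, dry and unpacked, ideally confirming stability at a year.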